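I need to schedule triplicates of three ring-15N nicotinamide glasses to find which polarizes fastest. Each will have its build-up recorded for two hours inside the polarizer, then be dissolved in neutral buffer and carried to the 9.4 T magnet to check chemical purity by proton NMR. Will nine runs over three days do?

This resembles experiments in which a fragile signal dies on its way to the detector. Ring-15N nicotinamide can do that at low field and neutral pH, perhaps through proton exchange. Ordinary water at pH 12–13 can preserve it where D2O doesn't, though results differ between labs, and anyone needing that liquid signal should check.

But a loss can only distort measurements made after it. My build-up curves are complete before dissolution, and the purity check needs no hyperpolarization. I'll keep the neutral buffer and book the nine runs, one of each glass daily in rotating order, then compare the fitted time constants, allowing longer runs if the curves haven't begun to level off by two hours.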